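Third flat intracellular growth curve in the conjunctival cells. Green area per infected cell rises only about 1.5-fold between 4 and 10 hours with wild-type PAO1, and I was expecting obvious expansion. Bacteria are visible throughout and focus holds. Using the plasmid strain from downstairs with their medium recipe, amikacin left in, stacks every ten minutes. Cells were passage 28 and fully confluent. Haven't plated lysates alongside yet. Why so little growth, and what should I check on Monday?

My first suspect is the medium, so ask downstairs which promoter drives GFP and whether their recipe includes an inducer, assumes you add one or contains another antibiotic. With an arabinose-inducible GFP plasmid, arabinose can reduce the type III secretion PAO1 needs to spread through the cytoplasm, though this may not hold for every construct. Continuous amikacin is often tolerated, but it can accumulate in cells and enters damaged ones readily. GFP persists in stalled or dead bacteria, so visibility doesn't establish viability. Try 200 µg/mL amikacin for one hour, then 25 to 50 µg/mL, plating supernatant to confirm extracellular control.

Second, green area may underreport growth, because packed bacteria overlap and signal fades with plasmid loss or weak induction. A secretion reporter would show only part of the population.

Third, confluent, older cells may keep more bacteria in vacuoles, where growth is slow. Try an earlier passage at about 70% confluence.

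On Monday, start by reanalyzing your movies for summed, background-subtracted intensity in individually tracked cells. A few expanding cells can vanish in an average, especially if they die and detach. Then set up current versus reduced amikacin at both densities, plating washed 0.1% Triton lysates at 4 and 10 hours, with and without plasmid selection. If the recipe contains arabinose, include wells without it for plating, and follow up by imaging spread in PAO1 carrying a type III promoter GFP reporter, which needs no inducer.

Rising counts with flat area implicate the readout, and fewer colonies on selection indicate plasmid loss. Rescue by lower amikacin, lower density or dropping induction gives you your fix. If everything stays flat, test their strain beside plasmid-free PAO1 in their cell line, since your conjunctival cells may simply restrict growth.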